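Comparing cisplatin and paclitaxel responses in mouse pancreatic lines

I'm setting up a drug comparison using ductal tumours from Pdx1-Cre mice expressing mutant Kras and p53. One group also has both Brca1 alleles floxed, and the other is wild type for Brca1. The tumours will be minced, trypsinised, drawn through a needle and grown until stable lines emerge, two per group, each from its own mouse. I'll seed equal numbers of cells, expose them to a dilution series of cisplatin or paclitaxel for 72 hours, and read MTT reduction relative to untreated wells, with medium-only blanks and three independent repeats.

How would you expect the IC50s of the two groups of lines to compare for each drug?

The first thing to follow is which cells make it from tumour to plate. These tumours are rich in stroma, so your early cultures will contain fibroblasts. To erase a genotype difference, those would have to dominate the established lines. That is unlikely, because primary fibroblasts generally slow and senesce, while carcinoma cells with mutant Kras and p53 keep dividing. Immune and acinar cells are lost earlier still. Epithelial morphology and PCR for the recombined Kras allele will readily confirm what you have.

Next comes the Brca1 deletion. Pdx1-Cre is mosaic, and a cell retaining a functional allele could have a growth advantage in culture. However, the tumour cells descend from cells in which Cre was active, and mutant p53 makes Brca1 loss tolerable, so deficient lines are the likely outcome. The same DNA preparation can confirm that no intact floxed allele remains.

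Then there is the path from drug to signal. Some cisplatin is lost to medium proteins and cellular thiols, but similarly in both groups. The fraction reaching DNA forms crosslinks whose repair during replication depends on BRCA1. Paclitaxel instead binds microtubules, so its toxicity has little direct dependence on homologous recombination. Finally, arrested cells can enlarge and keep reducing MTT, and slower lines can look more resistant. This may raise the bottom of the curves, but 72 hours should allow roughly two to four doublings, enough to reveal a substantial repair defect.

I would expect the Brca1-deficient lines to have clearly lower cisplatin IC50s, by severalfold as a rough estimate. For paclitaxel, I would expect broadly similar, overlapping IC50s, with any modest difference hard to separate from ordinary variation between lines. That pattern would indicate selective sensitivity to DNA crosslinking.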